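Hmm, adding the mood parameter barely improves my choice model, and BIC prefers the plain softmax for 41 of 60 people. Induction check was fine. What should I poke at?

My best bet is that any mood effect is too small to earn its parameter person by person. With 200 trials, BIC demands about 2.7 extra log likelihood units, so a real but modest effect will lose in most people. A good induction check shows that feelings changed, which needn't mean choices did.

Start with recovery, because it tells you whether this comparison could ever have worked. Simulate your 60 participants on their actual trials, with zero, modest and large mood effects, and refit both models. If plain softmax usually wins despite a modest true effect, the count of 41 says little. Fit hierarchically instead, examine the group mood coefficient and its interval, and compare held-out prediction. If each person had only one mood, their mood parameter may be redundant with their baseline parameters, and you need to estimate it as a group difference.

Next, mood may enter in the wrong place. Plot choice proportions against value difference for each condition. A sideways shift suggests a bias or valuation change, while a different slope suggests a change in consistency. If mood multiplies all values, it trades off with inverse temperature, so keep only one of those effects. Try two or three motivated variants and report them as exploratory.

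The mood may also have faded, especially if you checked it only straight after induction. Compare early and late trials, and try interpolated ratings as the predictor if you have them. If people chose repeatedly among the same stimuli without feedback, the effect on choices may shrink even when fresh inductions keep the ratings up, so a constant parameter would dilute it. To check, plot the condition difference by block, then multiply the mood effect in block b by λ^(b−1), with one retention fraction λ shared across people, and compare the fit against λ = 1.

Look too at how many choices were near indifference, since easy ones barely constrain a small shift. While you're there, confirm that the mood model never has a worse maximised likelihood than the model nested within it. If it does, add more starting points and check the bounds.

As a fallback, run a mixed logistic regression with value difference, mood and their interaction. If that also shows nothing and recovery is good, report the null with the effect sizes you can exclude.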